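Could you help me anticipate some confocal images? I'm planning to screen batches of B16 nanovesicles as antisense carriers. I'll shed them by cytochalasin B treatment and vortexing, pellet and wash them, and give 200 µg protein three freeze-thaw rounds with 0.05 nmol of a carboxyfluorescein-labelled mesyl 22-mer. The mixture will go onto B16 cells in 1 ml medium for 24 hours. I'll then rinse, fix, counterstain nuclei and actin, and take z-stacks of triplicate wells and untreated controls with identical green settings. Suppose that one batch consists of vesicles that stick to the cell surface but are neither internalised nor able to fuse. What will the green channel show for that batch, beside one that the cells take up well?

Your green channel reports where the label is, and a rinse won't remove firmly attached vesicles, so the non-internalising batch should still fluoresce.

You don't remove unloaded oligonucleotide, so I would consider whether it could enter independently and make both batches look alike. The total is only 50 nM, though. Unassisted uptake at that concentration is usually weak, while vesicles concentrate their cargo into bright objects. Unless loading is very poor, I would expect at most faint intracellular dots from free material. A well with 50 nM oligonucleotide alone will show that background, which untreated cells cannot.

The other concern is axial resolution, roughly 0.5–1 µm. Over thin cell edges, a vesicle on top can appear to be inside, and a maximum projection makes this worse. The cell body is several micrometres thick, so orthogonal views near the nucleus should separate the two. Bear in mind that these vesicles can contain actin themselves, so use the continuous cell cortex as your boundary.

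I would expect the stuck batch to show green dots, clumps or a broken rim on and outside the cortex, forming a cap in the upper slices, with a largely dark interior. The well-internalised batch should show green puncta within the cytoplasm, often around the nucleus, plus some surface signal and perhaps diffuse or nuclear fluorescence if cargo escapes. Total brightness could be similar, so score batches by signal inside the cell body, remembering that internal puncta show uptake without proving antisense activity.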